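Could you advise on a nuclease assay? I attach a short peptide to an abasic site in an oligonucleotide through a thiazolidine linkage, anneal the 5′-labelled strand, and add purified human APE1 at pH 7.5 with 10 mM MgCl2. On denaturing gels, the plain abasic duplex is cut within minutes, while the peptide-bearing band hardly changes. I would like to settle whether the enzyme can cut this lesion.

Most people would add more APE1, but even micromolar enzyme barely cuts this adduct in your buffer. Repeat the assay under nucleotide incision conditions, with 0.1 mM MgCl2 at pH 6.8. Lowering magnesium matters most. About 20 nM enzyme should saturate the reaction, which remains slow, so follow adduct loss for at least 40 minutes beside an enzyme-free control. Then use a 3′ label and look for a fragment retarded by the attached peptide. Call the lesion resistant only if both buffers fail with excess enzyme and long incubation while plain abasic DNA is cut.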